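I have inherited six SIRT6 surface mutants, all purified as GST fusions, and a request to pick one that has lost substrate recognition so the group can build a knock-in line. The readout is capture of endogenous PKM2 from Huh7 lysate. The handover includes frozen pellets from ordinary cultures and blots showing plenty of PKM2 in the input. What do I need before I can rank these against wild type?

A band in the bound lane comes from whichever PKM2 molecules the bait can hold, and those may be mainly the acylated ones. The input counts every molecule. If cellular sirtuins stripped PKM2 before these pellets were frozen, even wild-type bait could sit near background, and I would choose our knock-in from noise. Adding inhibitor on thawing cannot put acyl groups back.

So I need fresh cultures. I will give half 10 mM nicotinamide for 24 hours before harvest and half vehicle, watching viability. Wild type gets tested first, with 30 µg bait and 500 µg of each lysate overnight at 4°C, no added NAD⁺, five washes, and GST alone in parallel. Each bound signal gets divided by its own input.

This approach rests on qualitative evidence from a different pair, so I will also immunoprecipitate PKM2 and see whether its acylation rises. Only once wild type captures clearly above GST will I rank the mutants, all on one treated lysate. Calling the defect a loss of substrate recognition also requires a direct deacylation assay.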